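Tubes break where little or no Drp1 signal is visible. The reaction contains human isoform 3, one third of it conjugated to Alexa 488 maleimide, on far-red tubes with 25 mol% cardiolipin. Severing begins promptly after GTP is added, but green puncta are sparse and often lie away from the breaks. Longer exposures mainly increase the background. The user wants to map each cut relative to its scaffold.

Test the labeled Drp1 by itself for lipid-stimulated GTPase activity and binding, and replace it if either is missing. Roughly one Alexa 488 per monomer, from an hour at room temperature with tenfold excess dye, is enough to remove nearly all stimulation and sometimes binding. Unlabeled molecules can go on cutting, leaving active scaffolds dim.

1. Gather replacements and screen them for insolubility and aggregates. Monomeric EGFP at either end may cost over half the activity, and the C-terminal fusion can be poorly soluble. BODIPY-FL iodoacetamide can leave stimulation intact, but it elevates basal hydrolysis, may cause aggregation and has no demonstrated severing.

2. Measure hydrolysis for each unmixed probe next to wild type. Use 1 µM protein, 1 mM GTP, 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂ at 37 °C. Read phosphate by malachite green in the presence and absence of 100 µM lipid (100 nm liposomes, 25:75 cardiolipin:DOPC). Discard any probe whose rate with lipid divided by its rate without is close to one. Also compare the rates themselves with wild type.

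3. Apply each unmixed probe to tubes for ten minutes. Keep it only if it is still bound after washing.

4. Repeat the movie with a probe that clears both tests. Equal parts C-terminal fusion and unlabeled Drp1, at 0.5 µM each, are a usable starting point. Keep the assay buffer and 1 mM GTP, and image 25 mol% cardiolipin tubes at 25 °C.

5. In the far-red channel, compare the proportion of tubes cut with that for unlabeled protein on tubes of the same radius. Decrease the probe's share if needed, after excluding template faults. Adaptor-free fission requires around 20 mol% cardiolipin, falls off at radii over 200 nm and is lost over 250 nm.

Findings are inconsistent across laboratories, with no agreement on the better GFP position. Confirm your choice locally with steps 2 and 3.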